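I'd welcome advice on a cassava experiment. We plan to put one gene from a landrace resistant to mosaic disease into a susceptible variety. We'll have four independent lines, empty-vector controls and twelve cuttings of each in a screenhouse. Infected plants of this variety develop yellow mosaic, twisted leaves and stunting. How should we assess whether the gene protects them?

Your disease has several distinguishable signs, and any single rating would treat them as interchangeable. Lumping unlike things lets the unremarkable ones water down the exceptional one. A fracture calculator that records previous breaks only as yes or no does this, understating the risk for people with several.

Here, persistent twisting could hide a large improvement in mosaic, and you would discard a working gene. In Arabidopsis, one gene can lower virus tenfold or more and relieve yellowing while curling remains. Whether cassava behaves similarly needs checking.

Score mosaic, twisting and stunting separately, from 1 for absent to 5 for severe throughout, blind and against mocks of each line. Repeat as disease develops in the controls, and never sum the scores or take the worst. Measure viral DNA in young leaves by qPCR. Your benchmark is the empty-vector plants, which independent lines should reproducibly beat on viral load and at least one symptom. They needn't match the landrace.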